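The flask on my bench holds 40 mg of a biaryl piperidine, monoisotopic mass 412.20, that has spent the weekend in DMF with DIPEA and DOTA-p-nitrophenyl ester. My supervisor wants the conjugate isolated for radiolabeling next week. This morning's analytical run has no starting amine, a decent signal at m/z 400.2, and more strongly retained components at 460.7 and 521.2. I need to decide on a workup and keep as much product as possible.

My product should weigh 412.20 + 386.18 = 798.38, so 400.2 is its doubly protonated ion. The other signals sit 60.5 and 121.0 higher, which at that charge means one and two additions of 121.02. I read them as conjugate bearing surplus p-nitrophenyl groups, and I will look for a third at 581.7.

A better gradient would only separate me from material I could keep. These adducts are heat-labile, so my main move is to put the flask, DIPEA and all, at 70 °C and stir for 3 hours. I will confirm stability on a small sample beforehand.

Afterward I want to see 400.2 stronger and its heavier partners absent. More yellow color will not tell me that, as spare reagent liberates p-nitrophenol anyway. Should they linger, I will heat on and check hourly, stopping for any breakdown. A little water might help if the DMF is very dry, but that is untested and belongs in an aliquot.

Then I will cool, evaporate and run C18 with water/acetonitrile and 0.1% TFA, rejecting fractions below 95% purity or containing adducts or metal complexes.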